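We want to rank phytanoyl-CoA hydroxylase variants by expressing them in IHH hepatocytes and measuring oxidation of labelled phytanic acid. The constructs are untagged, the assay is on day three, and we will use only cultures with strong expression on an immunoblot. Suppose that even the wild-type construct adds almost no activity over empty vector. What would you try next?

Poor transfection is the usual suspect, but your immunoblot requirement excludes it.

What the plan takes on trust is that the host can put the enzyme where it works. An abundant protein stranded away from the rest of its pathway can look just like an inactive one.

This hydroxylase reaches peroxisomes through its PTS2 signal, and IHH cells have no detectable PEX7, the receptor for that signal. Their α-oxidation and plasmalogens are consequently low, although catalase import and β-oxidation look fine. A stronger promoter would just add cytosolic enzyme, and harmless variants would remain indistinguishable from damaging ones.

I would change the host. First stain IHH and HepG2 side by side for catalase and thiolase, which report PTS1 and PTS2 import respectively. Expect both to be punctate in HepG2, but thiolase to be diffuse in IHH. Then repeat the wild-type and empty-vector comparison in HepG2 or control skin fibroblasts, knocking out the endogenous hydroxylase if its activity hides the difference. Start ranking variants once wild type gives a clear signal.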